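How much of your result is in the waste beaker? Rinse a seedling root before counting its bacteria, and the thick biofilms made by clumping Bacillus strains largely slough off. The counts then favour strains that withstand rinsing, and underrate some of the best colonisers.

Or grow adrenal tumour cells in a drop of gel. In pheochromocytoma cultures, organoids can develop outside the drop, while a dense lookalike cluster forms within. Collect only the gel and you get too few organoids, and perhaps the wrong structure. Both methods select by where things sit and how firmly they stay there.

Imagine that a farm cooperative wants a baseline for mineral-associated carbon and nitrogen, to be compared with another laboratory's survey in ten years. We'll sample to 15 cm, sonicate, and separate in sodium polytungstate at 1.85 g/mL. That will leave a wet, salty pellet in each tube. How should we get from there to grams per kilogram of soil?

Your instinct will be to rinse. But like the biofilm and the stray organoids, some organic matter won't stay in the part you keep. Our baseline would be low, and a later survey that lost less could credit the farmers with carbon they never added.

After a sodium-based separation, three washes carry away something like a tenth of the soil's carbon. The microbiologist has to rinse, gently, to remove unattached cells. We can skip it, provided that analysis shows our reagent has no carbon or nitrogen. So aspirate, dry the unwashed pellet at about 50 °C, weigh it, and grind the lot. Multiply each measured concentration by the mass including salt, divide by the starting dry soil mass, and specify that same procedure for the resurvey.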